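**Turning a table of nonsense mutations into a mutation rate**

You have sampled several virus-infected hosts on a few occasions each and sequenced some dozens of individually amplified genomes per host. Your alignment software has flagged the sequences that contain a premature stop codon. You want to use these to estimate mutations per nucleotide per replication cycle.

A genome with a premature stop can still leave descendants, probably because intact genomes in the same cell supply the missing protein. Counting every flagged sequence can therefore count one mutation several times. At this depth, ordinary polymerase errors almost never produce the same stop twice in a host's samples.

1. Look for excess G-to-A changes at tryptophan codons in APOBEC3-preferred contexts. Edited stops do recur independently, so if you find editing, give its target sites their own rate and merge their repeats only with evidence of common descent.
2. At the remaining sites, list stops one base change from the founder consensus.
3. Pool each host's time points and count each position and substitution once, giving N. Matches in different hosts or clearly different founder lineages count separately.
4. Sum the possible stop-creating substitutions at those sites over all genomes, including identical ones, giving T.
5. Report μ = 3N/T with an exact Poisson interval, alongside the repeats and the unmerged estimate.

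The rate may still be high, since even a stop seen once can be inherited.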